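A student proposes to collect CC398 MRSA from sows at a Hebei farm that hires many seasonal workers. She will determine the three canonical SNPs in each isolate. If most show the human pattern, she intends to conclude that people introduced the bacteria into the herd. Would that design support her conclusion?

SNPs arise on a branch and pass to its descendants, whichever host they occupy. These three mark the classic livestock branch, so "human" means only "outside that branch". China's regional, mostly animal clade lies outside it, as does its hospital clade. Both therefore give her anticipated result, which cannot demonstrate introduction by people.

Separating them requires ancestry, with an incomplete immune evasion cluster plus tet(L) as supporting evidence of livestock association. Before naming a source, she should place her isolates in a recombination-masked tree with classic references and regional animal and human genomes, including methicillin-susceptible ones.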